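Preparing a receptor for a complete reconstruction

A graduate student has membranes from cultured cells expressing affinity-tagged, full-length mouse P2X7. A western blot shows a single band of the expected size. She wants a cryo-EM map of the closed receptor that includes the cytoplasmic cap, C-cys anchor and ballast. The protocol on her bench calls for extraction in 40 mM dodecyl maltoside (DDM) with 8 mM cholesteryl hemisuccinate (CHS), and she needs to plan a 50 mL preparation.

The species determines whether this recipe needs adjusting. Human P2X7 requires more CHS than its rodent orthologs and should be extracted in 40 mM DDM with about 17 mM CHS. When it receives too little, its extracellular and transmembrane domains still reconstruct, but its cytoplasmic domains are weak or missing. This student's receptor is from mouse, which does not need the increase. She should follow her protocol as written.

1. Homogenize the membranes in 50 mM Tris at pH 8.0 containing 150 mM NaCl and 15% glycerol, leaving room for the detergent stock.
2. Prepare that stock from 1.02 g DDM and 243 mg CHS Tris salt, and sonicate until dissolved. Combine it with the membranes and bring the volume to 50 mL, giving 40 mM DDM and 8 mM CHS.
3. Mix at 4 °C for 90 minutes, then pellet insoluble material at 186,000 × g for one hour at the same temperature. These are conventional settings.
4. Purify the receptor from the supernatant on affinity resin, using Tris-buffered saline with 5% glycerol, 1 mM DDM and 0.2 mM CHS.
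5. Separate it from aggregates by size exclusion in 20 mM HEPES at pH 7.0, 100 mM NaCl and 0.5 mM DDM.
6. Confirm on a gel that the protein remains intact, freeze grids and collect a small dataset. Use 3D classification to check that the cytoplasmic domains are present before committing to a long collection.

The last step is sensible whenever a project depends on a particular domain, because a gel cannot show whether that domain is ordered. Nothing in this preparation, however, gives her a reason to expect a sterol shortage or to spend membranes on a CHS titration.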